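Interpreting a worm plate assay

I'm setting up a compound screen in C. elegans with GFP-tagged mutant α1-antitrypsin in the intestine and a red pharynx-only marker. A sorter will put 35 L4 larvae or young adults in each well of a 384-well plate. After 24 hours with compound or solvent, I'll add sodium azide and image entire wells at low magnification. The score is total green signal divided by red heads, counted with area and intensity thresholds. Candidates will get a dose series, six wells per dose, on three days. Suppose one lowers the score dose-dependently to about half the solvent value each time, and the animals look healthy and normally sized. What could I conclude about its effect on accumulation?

We have a ratio, so let's take the denominator first. To halve the score through counting alone, we would need twice as many heads in treated wells as in solvent wells. Overlapping heads can merge, but pharynxes are small targets and 35 occupy little of the well, so we would expect to lose a few, nowhere near half. Progeny may hatch within 24 hours, but their pharynxes are much smaller and dimmer, which is what the thresholds exclude. We also know that the sorter loaded 35, so counts near 18 or 70 would be conspicuous. Miscounting is a poor explanation for a repeatable, graded twofold change.

Now we take the numerator. Smaller or sick animals would contain less GFP, but ours look healthy and normally sized. Could the compound simply dim the signal? It would have to absorb about half the relevant light over a very short path, or substantially change the environment around GFP inside the cells. That is unlikely for an ordinary compound at screening concentrations, though for a strongly coloured hit we could check by adding it just before imaging. Azide goes into every well, so with matched timing it should not create a dose response.

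So we can reasonably conclude that the compound dose-dependently reduces accumulation of the GFP-tagged mutant α1-antitrypsin, to about half the solvent level per animal at 24 hours as measured by fluorescence. That is a sound hit. The score does not tell us whether less protein is made, more is degraded or more is secreted, or whether polymers fall in particular. An antitrypsin immunoblot, transgene mRNA measurements and a plain GFP reporter under the same promoter would be the next steps towards that mechanism.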